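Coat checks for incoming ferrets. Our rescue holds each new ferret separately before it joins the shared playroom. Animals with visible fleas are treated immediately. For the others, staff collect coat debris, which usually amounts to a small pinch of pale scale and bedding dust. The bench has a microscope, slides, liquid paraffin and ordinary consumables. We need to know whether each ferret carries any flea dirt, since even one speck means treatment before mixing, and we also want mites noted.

A quick "not detected" from a slide alone could send a lightly infested ferret into the playroom. One or two fragments are easy to overlook in oil, whereas on wet paper their blood spreads into a visible halo. In dogs with no visible fleas, expect a slide to miss roughly half of what the two methods find together. Paper misses some too, so use both.

1. Comb the whole body over a clean surface and keep even clean-looking debris, because the eye misses traces. Leave out bloody crusts, which also stain paper.
2. Remove the hair and halve the debris before adding any liquid. The same material cannot serve both tests.
3. Scatter one half on white blotting paper, add three drops of water and leave it to dry for ten minutes. This lets the blood dissolve and spread.
4. Meanwhile, mount the other half in liquid paraffin. Scan the entire coverslip in rows at ×40 total magnification, with moderate light and the condenser lowered. Look for dark red, comma-shaped or round particles, and for mites and eggs, which paper cannot identify.
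5. Tap the back of the paper to dislodge debris that could hide a stain, then look for reddish halos.
6. Record flea dirt as present if there is even one halo or characteristic particle. Write "not detected" only when both halves are negative, because a lone speck can land in either.
7. If only the paper is positive, check for scratched or bleeding skin, since the stain could be the ferret's own fresh blood.
8. Record mites from the slide. If none appear and you still suspect them, collect more, because halving reduced the material examined.

The evidence is limited and comes from dogs and cats, so log the two results separately to see what each contributes in ferrets.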